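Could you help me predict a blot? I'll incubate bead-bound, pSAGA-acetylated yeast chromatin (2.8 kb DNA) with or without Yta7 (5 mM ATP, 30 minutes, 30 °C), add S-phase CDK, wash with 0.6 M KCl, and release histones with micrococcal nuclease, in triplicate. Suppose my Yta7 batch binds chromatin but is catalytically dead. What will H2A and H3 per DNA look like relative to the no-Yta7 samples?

Both H2A and H3 per DNA should be about the same as in the no-Yta7 samples, giving ratios near 1 within replicate scatter. Yta7 needs ATP hydrolysis to pull histones out of nucleosomes, and neither chromatin binding nor CDK phosphorylation can substitute for a working motor.

Could the 0.6 M KCl strip histones by itself? H2A–H2B dimers come off substantially from roughly 0.8 M salt, and H3–H4 needs more than 1 M, so intact nucleosomes should largely survive. Any slight dimer loss would affect both sets equally and cancel in your comparison. The nuclease should therefore release matching amounts of each histone from both.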